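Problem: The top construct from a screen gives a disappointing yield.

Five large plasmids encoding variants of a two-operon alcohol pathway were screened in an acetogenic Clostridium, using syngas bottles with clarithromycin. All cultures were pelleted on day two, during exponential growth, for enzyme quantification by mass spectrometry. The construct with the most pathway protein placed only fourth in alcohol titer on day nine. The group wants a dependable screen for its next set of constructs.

Reschedule the harvest for the point when each strain enters stationary phase. Day two tells you how strongly a construct starts, but plasmid expression can decline despite the antibiotic, and an early leader may have less enzyme left while alcohol is still forming.

Find that point by following optical density, pH and products in pilot bottles, since fermenters plateau at different densities. Replenish the gas so that starvation does not set the timing. Keep antibiotic and pH regimes alike.

Before density declines, take 15–50 mL from each of three cultures, using more from thin ones. Chill, spin at 4,000 × g for 10 minutes at 4 °C, and freeze at −80 °C. Save the supernatant for product analysis. Quantify against peptide standards and inspect each operon's sum, because a good total can conceal a weak operon.

If funds allow, also sample early exponential cells. A late-to-early ratio well under one indicates fading. Test weak strains for plasmid loss or deletions.

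Ranking plasmids in bottles this way is an extrapolation, so final titers have the last word.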